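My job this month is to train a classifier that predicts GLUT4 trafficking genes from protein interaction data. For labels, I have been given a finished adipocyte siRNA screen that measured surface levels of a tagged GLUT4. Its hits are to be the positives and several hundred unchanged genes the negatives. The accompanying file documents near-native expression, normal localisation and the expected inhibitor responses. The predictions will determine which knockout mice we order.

My negative labels are the weak point. Nothing in that file shows that the tag responds to knockdowns as native GLUT4 does. If it does not, I will teach the classifier that real regulators are irrelevant, and cross-validation against the same labels will not warn me. This failure is established for just one construct, so I need to check ours.

Before training, I will request about ten known regulators, depleted equally in reporter and parental adipocytes. I need surface tag from the first, endogenous surface GLUT4 from the second, and surface transferrin receptor from both. At each insulin dose I will divide by non-targeting signal and fit reporter response = intercept + slope × parental response.

A slope near one with replicate-level scatter would support the labels. Flat fits for both cargoes would send me back to transfection and noise. A flat fit for GLUT4 alone would mean treating unchanged genes as unlabelled, since rescaling cannot recover them. Any negative that influences a mouse order will be remeasured in parental cells.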